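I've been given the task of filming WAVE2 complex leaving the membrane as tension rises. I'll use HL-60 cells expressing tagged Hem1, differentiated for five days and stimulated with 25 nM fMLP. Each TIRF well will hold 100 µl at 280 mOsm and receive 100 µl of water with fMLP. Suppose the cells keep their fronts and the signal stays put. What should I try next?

My instinct would be to blame the tag, but that takes for granted that delivering a stimulus means the cell experiences the intended change. A regulated property can remain nearly constant until the means of protecting it are overwhelmed. Below that point, even a perfect reporter has nothing to report. Here the water is the challenge and tension may be the protected property, perhaps thanks to membrane reserves or volume control. I could spend weeks rebuilding a sound cell line, and those persistent fronts would themselves suggest buffering.

Halving osmolarity doesn't guarantee higher tension. These cells can hold their tether force and polarity at 140 mOsm, whereas at 70 mOsm force reaches roughly 55–60 pN from about 38 and polarity collapses. Not every lab sees this, and the threshold between those doses isn't known, so I'll check directly.

I'll compare additions of 100, 200 and 300 µl, giving 140, about 93 and 70 mOsm, all at 25 nM fMLP. With a concanavalin A-coated cantilever, I'll pull tethers from each cell before and five minutes after dilution, rejecting multiple steps and tethers lasting over 15 seconds. I'll return to TIRF with the smallest addition that reproducibly raises force, which should displace the complex.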